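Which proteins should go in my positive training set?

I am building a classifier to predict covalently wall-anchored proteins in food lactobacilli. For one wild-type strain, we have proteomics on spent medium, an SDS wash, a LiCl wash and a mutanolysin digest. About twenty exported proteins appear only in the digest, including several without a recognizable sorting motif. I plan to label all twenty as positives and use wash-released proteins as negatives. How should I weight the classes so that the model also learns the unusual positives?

**Best answer:** Fix the labels before choosing weights. Your positives are proteins that resist two washes and come free when the wall is digested. Tightly bound or trapped proteins can do that even in cells without sortase. Giving extra weight to the unusual ones could teach your model to call non-covalent binders covalent.

1. Obtain a derivative lacking all sortases, including any pilus sortase. This is the most valuable addition, because it tests every candidate at once. Individual motif mutants also work for candidates that have a motif.
2. Grow it alongside the parent and collect both media. Expose separate cell samples to buffer alone, 0.5% SDS at 25 °C for 90 minutes, 1 M LiCl at 42 °C for an hour, and mutanolysin in 0.5 M sucrose plus protease inhibitors. Keep both washes, as they extract different proteins.
3. Analyze equal cell equivalents (optical density × culture volume), and verify that the washes recover a known non-covalent binder. If you confirm candidates by blotting, check each antibody against a deletion of its target.
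4. Compare each protein across all fractions. Label it "sortase-dependent" if it moves into the medium or washes in the mutant, even if much remains in the digest.
5. Label proteins that stay digest-only in both strains "unresolved," and leave them out of training and evaluation. To resolve one, test its retention on purified walls after boiling in SDS, or identify its peptidoglycan-linked peptide by mass spectrometry. Finding its ordinary peptides in a digest does not show the linkage.
6. Keep proteins readily washed from intact wild-type cells as negatives, since successful mild extraction is informative.

Then calculate weights from the revised counts, and state that the positive class represents sortase dependence unless you have chemical evidence. There is no dependable estimate of how often digest-only labels are wrong, so an assumed error rate cannot replace the mutant comparison.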